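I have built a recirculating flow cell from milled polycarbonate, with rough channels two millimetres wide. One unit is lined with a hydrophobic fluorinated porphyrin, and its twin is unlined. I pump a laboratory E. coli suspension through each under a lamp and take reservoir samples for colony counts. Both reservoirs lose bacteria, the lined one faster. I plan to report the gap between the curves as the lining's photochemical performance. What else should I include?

That gap could sell your lining short. Bacteria can lodge on milled polymer, whereas a fluorinated lining may retain almost none. The twin would then be measuring a loss that disappears once the channel is lined.

Repeat both loops with the lamp off, obtaining three runs of all four conditions at equal flow, temperature, aeration and sampling times. Convert counts to log reductions, log10(starting count / remaining count). Take lamp-on minus lamp-off for the lined unit, then subtract the same difference for the twin. Provided the losses act independently, this removes each surface's own background, pump losses and direct lamp damage.

If the lined loop holds steady in darkness and the twin ignores the lamp, essentially all the lined loop's decline counts as photosensitized. Low adhesion has little supporting evidence across materials, so if the dark lined loop loses many cells, recover and plate those on the walls too.

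Slow killing is plausible here. Singlet oxygen travels under about 200 nm, so transport across your channels can limit the rate.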